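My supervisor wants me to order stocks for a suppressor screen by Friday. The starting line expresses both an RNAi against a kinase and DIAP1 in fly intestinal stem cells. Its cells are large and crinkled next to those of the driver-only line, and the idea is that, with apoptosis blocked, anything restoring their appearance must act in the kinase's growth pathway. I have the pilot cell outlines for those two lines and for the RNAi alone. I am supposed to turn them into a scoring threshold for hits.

First I must image DIAP1-only flies alongside the other three lines. DIAP1 can itself enlarge these cells, so we could end up screening for suppressors of DIAP1. The evidence is slim, but this cross checks it. Area deserves a threshold only if our starting line exceeds that baseline, and a tie leaves the kinase's role unresolved. Bigger cells are also more crinkled, so anything that shrinks them could fake a shape rescue. I'll score form factor (4π × area/perimeter²) per gut among similarly sized cells, against DIAP1 alone. The order can wait.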